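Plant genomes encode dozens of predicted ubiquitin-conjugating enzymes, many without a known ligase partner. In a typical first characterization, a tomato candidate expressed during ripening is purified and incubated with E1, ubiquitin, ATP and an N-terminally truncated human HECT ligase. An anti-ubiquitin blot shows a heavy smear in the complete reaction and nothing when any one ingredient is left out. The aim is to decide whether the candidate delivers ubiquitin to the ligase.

The ligase here is a shortened HECT enzyme borrowed from another species. One such construct, GST-HUWE1, can produce a smear with an unchargeable E2 variant yet stay silent without it. Whether others do so is unknown, so the omissions establish only that the tomato preparation is needed.

Two further results are required. Without ligase, the candidate must form a ubiquitin adduct that survives nonreducing electrophoresis but disappears with DTT. With ligase, the smear must vanish when a folded, unchargeable active-site cysteine-to-alanine mutant replaces it at the same concentration. A persisting smear leaves transfer unresolved.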